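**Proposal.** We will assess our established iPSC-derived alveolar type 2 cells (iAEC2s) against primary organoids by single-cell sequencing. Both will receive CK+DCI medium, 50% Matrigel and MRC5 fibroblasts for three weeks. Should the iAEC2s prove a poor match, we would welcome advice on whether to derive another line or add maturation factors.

**Review.** I would try neither yet. You are applying one population's customary treatment to another, and a borrowed custom can hide what a candidate can do. In medaka eggs, the conventional cytoplasmic injection conceals one DNA construct's much higher protein yield from yolk, possibly because its promoter is especially active around the yolk.

Your borrowed custom is prolonged coculture, which would understate the match. On evidence from one line, MRC5 cells lower SFTPC in iAEC2s within a week and make a subset transitional and KRT17-positive.

Make feeder-free iAEC2s your benchmark from the outset. Plate them about seven days before capture, and start the primary cells, with their fibroblasts, about 21 days before. Adjust those dates in a growth pilot so that both are similarly confluent when collected.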